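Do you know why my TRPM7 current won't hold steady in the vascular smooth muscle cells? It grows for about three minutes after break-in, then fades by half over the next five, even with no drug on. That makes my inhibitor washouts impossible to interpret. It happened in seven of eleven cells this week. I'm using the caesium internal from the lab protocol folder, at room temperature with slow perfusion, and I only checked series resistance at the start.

My best bet is rundown from PIP2 loss. The initial growth is normal as magnesium washes out.

1. Dialysis depletes PIP2, especially without ATP. Check your recipe and try fresh 2 mM Na2ATP with 10 mM EGTA, or add 20 to 50 µM diC8-PIP2.
2. Access may be deteriorating. Check series resistance every 30 seconds, rejecting cells that change over 20%. If it climbs as current fades, use 2 to 3 MΩ pipettes.
3. Internal magnesium or MgATP may be slowly inhibiting the channel, so omit added magnesium.

Alternate old and new internals on one day. Fading despite steady access points to the solution. If it persists, apply inhibitor briefly through a fast local perfusion line and compare recovery with time-matched vehicle cells.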